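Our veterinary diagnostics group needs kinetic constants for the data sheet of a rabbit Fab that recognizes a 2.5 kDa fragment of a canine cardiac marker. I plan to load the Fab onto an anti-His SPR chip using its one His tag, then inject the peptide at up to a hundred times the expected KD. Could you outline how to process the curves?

Plan on fitting the two phases separately. With singly tagged human Fabs on these chips, some pairs show a declining association signal at high antigen concentrations, especially with peptides, so allow for that with your rabbit Fab. Double referencing leaves the decline, and a global 1:1 model cannot fit it. Inspect your strongest injections and keep only the association data preceding any fall. Fit y = Beq × (1 − exp(−kobs × t)), then plot kobs against concentration. On the data sheet, list that slope as kon, the separately fitted dissociation rate as koff, and koff/kon as KD.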